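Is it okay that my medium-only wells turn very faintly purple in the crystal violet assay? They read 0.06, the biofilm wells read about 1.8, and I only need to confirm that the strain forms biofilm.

Yes, that's fine. Crystal violet sticks slightly to plastic and medium residues, and the plate itself absorbs a little light, so 0.06 is a normal blank. Your biofilm wells read about thirty times higher, which clearly shows that the strain forms biofilm under these conditions.

Subtract the mean blank and report about 1.74, with the spread of your replicates and the medium and incubation time. A common convention sets the cutoff at the blank mean plus three standard deviations and calls anything above four times that cutoff a strong biofilm former. With consistent blanks, you'll clear that comfortably, so there's no need to change your washing or staining.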